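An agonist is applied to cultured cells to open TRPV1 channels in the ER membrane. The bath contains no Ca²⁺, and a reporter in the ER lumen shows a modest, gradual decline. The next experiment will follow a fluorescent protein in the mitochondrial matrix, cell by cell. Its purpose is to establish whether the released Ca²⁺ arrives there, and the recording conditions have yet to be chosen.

Begin with the fluxes. Mitochondria receive only part of what escapes SERCA, and they continually export Ca²⁺. A slow leak therefore produces a small step above rest.

A sensor converts concentration C into occupancy, θ = Cⁿ/(Kdⁿ + Cⁿ), where n is the Hill coefficient. Suppose C moves from 0.10 to 0.15 µM, and set n to 1 for simplicity. For 4mtD3cpv, with Kd near 0.6 µM, θ goes from 0.14 to 0.20. For mito-R-GECO1, near 0.14 µM, it goes from 0.42 to 0.52. Dynamic range then scales that step into light. Ratioing suppresses artifacts but cannot enlarge the step, and a successful ATP response tests a much bigger one. It follows that mito-R-GECO1 is the better starting choice. Published constants vary, so verify this in your cells.

The step also depends on how many channels open, so titrate resiniferatoxin as high as 10 µM. Prolonged activation loosens ER–mitochondria contacts and can leave the matrix below baseline by 30 minutes, so record the first several minutes.

Finally, brightness depends on expression and pH. Normalize each cell to its background-subtracted baseline as (F − F₀)/F₀, compare with vehicle, and monitor matrix pH separately.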